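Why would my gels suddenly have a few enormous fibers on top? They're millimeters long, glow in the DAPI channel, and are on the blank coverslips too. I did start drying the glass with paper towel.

Those are almost certainly cellulose fibers from the paper towel. Paper often contains optical brighteners that glow in the DAPI channel, and finding them on blank coverslips rules out the gel as the source.

Rinse the coverslips in filtered water, then ethanol, and let them air dry on edge in a covered rack, or blow them dry with filtered nitrogen. Even lab wipes can shed. Compare one with a towel-dried coverslip under DAPI to confirm. If both have fibers, replace the rinse solutions and storage dish.

Your existing gels are probably still usable if you exclude fields containing lint, which can throw off autoexposure and nuclear counts.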